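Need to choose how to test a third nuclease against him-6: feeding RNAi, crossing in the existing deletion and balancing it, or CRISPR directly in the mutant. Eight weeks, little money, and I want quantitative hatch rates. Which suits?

Cross in the existing deletion and balance it. It's cheap, gives a defined genotype for quantitative counts, and should take four to five weeks, leaving time for repeats.

Balance the nuclease deletion (hT2 if it covers the locus), keep him-6 homozygous, and freeze early. Avoid him-6 over nT1, which may exaggerate lethality in nuclease doubles even after the balancer has segregated away. Confirm both loci by PCR. Score complete broods from 10 to 15 first-generation homozygous mothers at 20°C, alongside wild type and both singles. Because him-6 alone hatches at only about half, compare the double with the product of the singles' hatch fractions. If nothing hatches, check doubles from unbalanced heterozygotes before calling it lethal.

Feeding RNAi is a useful preview while you cross, but variable knockdown makes a negative uninformative. CRISPR is better if the nuclease lies close to him-6 on IV or the deletion isn't null, so check both before starting.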